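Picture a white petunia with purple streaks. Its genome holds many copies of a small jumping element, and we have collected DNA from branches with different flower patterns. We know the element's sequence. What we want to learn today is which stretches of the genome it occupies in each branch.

Ordinary PCR with a degenerate partner would amplify DNA from everywhere, so we ration that partner's opportunities. First, copy outward from the element for twenty cycles at 72°C. Then give the partner, with ten degenerate bases and a six-base palindromic anchor, just two cycles at 60°C. That number is your crucial setting. Both primers share a tail, so dilute and amplify with that alone.

Expect the bands to be authentic junctions, probably because one rare priming beats the two that background requires. Experience is confined to maize, so check each primer alone too.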